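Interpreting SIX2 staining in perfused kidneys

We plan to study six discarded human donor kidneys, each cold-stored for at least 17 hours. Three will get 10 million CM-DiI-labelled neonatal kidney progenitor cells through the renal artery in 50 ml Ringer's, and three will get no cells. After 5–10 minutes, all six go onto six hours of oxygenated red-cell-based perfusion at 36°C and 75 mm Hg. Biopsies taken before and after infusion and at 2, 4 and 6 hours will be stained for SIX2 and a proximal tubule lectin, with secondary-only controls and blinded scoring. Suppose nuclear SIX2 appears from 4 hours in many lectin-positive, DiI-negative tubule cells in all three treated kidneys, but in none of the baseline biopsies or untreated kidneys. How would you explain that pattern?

SIX2 marks nephron progenitors and is normally absent from adult tubules. The positive nuclei could therefore belong either to the infused cells or to the kidney's own cells. Lectin binding and the absence of DiI point to resident proximal tubule cells.

Could they instead be infused progenitors that lost their label? CM-DiI is well retained in membranes, and diluting it away takes several divisions over days. Within four hours, the cells would also have had to leave the vessels, cross the tubular basement membrane, enter the epithelium in large numbers and acquire a proximal tubule marker. That is not plausible. Four hours at 36°C is, however, enough for resident cells to respond to a signal and make a new protein.

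Cold storage and reperfusion can disturb tubular gene expression, but the untreated kidneys underwent both and stayed negative. Those kidneys, the baseline biopsies and the secondary-only controls also argue against background staining. The extra 50 ml of Ringer's is a negligible stimulus beside six hours of perfusion. Although the groups are small, the blinded result is consistent across all three treated organs.

The best explanation is that **the infused progenitors induced SIX2 in the kidneys' own proximal tubule cells**, probably through released factors or vesicles. The pattern suggests that these cells have switched on part of a developmental programme, with the identity of the signal and any benefit to repair still to be established.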